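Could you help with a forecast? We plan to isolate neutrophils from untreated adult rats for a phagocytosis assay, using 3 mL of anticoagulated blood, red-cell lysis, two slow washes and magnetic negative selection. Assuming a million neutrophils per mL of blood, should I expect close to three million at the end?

Your forecast assumes that removing contaminants removes nothing else. Cleanup often takes a susceptible portion of the wanted material too. Soil scientists meet this when they wash salt from density-separated minerals: organic carbon leaves in the washings, and the mineral pool reads low.

Your washings include everything on the magnet. In mice, neutrophils often circulate with platelets attached, which slow washes leave in place. This reduces recovery, probably because selection rejects the aggregates. For rats that is only my suspicion, but you could fall well short and wrongly blame low blood counts.

Count neutrophils in the input, product and discard, staining for a platelet marker as well. If I'm right, platelet-positive neutrophils should be concentrated in the discard. The remedy in mice is to deplete platelets before bleeding, which on limited evidence more than doubles yield. If your check points that way, get approval to pilot a rat-reactive depleting antibody, establishing its dose afresh. Aim for over 90% depletion, and use it only if recovery beats that of control donors without activating the cells.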